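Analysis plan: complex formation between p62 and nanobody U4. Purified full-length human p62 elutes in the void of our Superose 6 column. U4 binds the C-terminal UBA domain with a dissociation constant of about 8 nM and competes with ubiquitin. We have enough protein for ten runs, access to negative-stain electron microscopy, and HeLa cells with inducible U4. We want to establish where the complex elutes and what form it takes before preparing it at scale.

We will search the whole elution range, because the complex may emerge much later than p62 alone. Adding about 13 kDa per nanobody would predict that it stays in the void. However, a UBA binder can break up p62 oligomers even though the polymerizing PB1 domain is intact, and that loss outweighs the added mass. Collecting only the void could make tight binding look like a failed preparation.

1. We will run wild-type p62 and the assembly-defective K7A/D69A mutant separately to bracket the possible shift. Globular standards will not set these positions, since p62 contains long disordered regions.
2. Holding p62 at 10 µM subunits, we will add 0, 2.5, 5, 10 and 20 µM U4. The highest point leaves free nanobody far above the dissociation constant. U4 will also be run alone.
3. We will collect every fraction from the void through the free U4 peak, analyzing those at and slightly before the mutant's position first.
4. Gels will show whether p62 leaving the void reappears later, at full length, with U4. Poor total recovery would suggest precipitation, and shorter bands would suggest proteolysis.
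5. We will count large particles by negative stain at matched p62 concentrations, with and without U4.
6. We will count cellular p62 puncta with and without induction, each with and without bafilomycin A1. A decrease that survives lysosomal blockade argues against faster clearance, although ubiquitin competition could contribute.

A dose-dependent move of intact p62 toward the mutant's position, together with fewer large particles, will be reported as disassembly. It will not establish that the product is monomeric. If p62 and U4 co-elute in the void and particles persist, we will report preserved assembly. Both outcomes remain open, since the evidence for disruption concerns one nanobody and its mechanism is unknown.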